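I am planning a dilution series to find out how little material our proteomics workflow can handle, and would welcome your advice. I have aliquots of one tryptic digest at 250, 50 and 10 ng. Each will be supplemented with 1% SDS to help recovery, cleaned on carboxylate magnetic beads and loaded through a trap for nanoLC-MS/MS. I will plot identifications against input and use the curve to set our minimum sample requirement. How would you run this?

What stands out is that your SDS stays fixed while input falls. Tolerance shrinks from about 5% at 250 ng to 0.1% at 10 ng, so detergent alone could cut your lowest point to a quarter of its identifications.

Switch to polyethylene glycol, which can more than cancel bead losses. Combine equal quantities of sizes 200, 400, 600, 3000, 4000 and 8000 at 2% total in water, and dilute this twentyfold into every aliquot before clean-up. Experience with it is still limited, so include additive-free and unprocessed controls at each input.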